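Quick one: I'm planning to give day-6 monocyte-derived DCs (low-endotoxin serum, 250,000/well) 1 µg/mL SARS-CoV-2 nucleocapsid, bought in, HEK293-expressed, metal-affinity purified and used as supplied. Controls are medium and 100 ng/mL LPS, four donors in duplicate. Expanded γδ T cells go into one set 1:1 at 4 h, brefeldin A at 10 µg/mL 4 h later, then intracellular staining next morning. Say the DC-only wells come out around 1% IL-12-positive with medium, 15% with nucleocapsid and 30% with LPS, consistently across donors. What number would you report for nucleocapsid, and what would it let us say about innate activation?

Nucleocapsid's job is to bind RNA, and it readily picks up host RNA that stays attached through metal-affinity purification. HEK293 expression makes endotoxin less likely, but does nothing about that cargo. Monocyte-derived DCs can make IL-12 when protein-complexed RNA reaches endosomal sensors such as TLR8, and neither medium nor LPS controls for this.

I'd report 15% IL-12-positive DCs, 14 percentage points above medium, against 30% with LPS, showing all four donors. That says this nucleocapsid preparation activates DCs without needing γδ T cells. It doesn't yet say that the protein itself does, since every donor receives the same material.

Check the A260/A280 first: pure protein is around 0.6, and a value near 1 or above suggests nucleic acid. Then compare the supplied material with some that has been nuclease-treated and repurified in high salt, confirming that the RNA is gone and the protein remains soluble. Check the lot's endotoxin too. If the response survives in clean material, you have good grounds to credit nucleocapsid.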